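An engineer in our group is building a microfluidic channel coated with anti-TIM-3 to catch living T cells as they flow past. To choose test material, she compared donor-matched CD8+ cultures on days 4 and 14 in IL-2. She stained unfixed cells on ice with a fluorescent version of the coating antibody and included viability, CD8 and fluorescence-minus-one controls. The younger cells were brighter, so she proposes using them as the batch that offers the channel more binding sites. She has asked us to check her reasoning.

Her reasoning is sound, and her assay suits the decision.

A comparison like this goes wrong when surface brightness is read as the cell's entire content of TIM-3. After prolonged growth in IL-2, CD8+ effectors can hold much of that protein internally, so the total may increase as the surface dims. Anyone asking about overall expression would need to measure the two side by side.

Her antibody, however, will be attached to a channel wall and will touch only the outside of living cells. She has measured that same surface with that same clone. Nothing relevant to her question is hidden from the stain, and she can finish the analysis in the usual way.

1. Confirm from her notebook that both harvests received a saturating antibody concentration under the same conditions, such as 30 minutes on ice followed by washing. This lets intensity reflect the available sites.
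2. Check that cytometer settings and daily bead checks were comparable, so that instrument drift does not explain the difference.
3. Gate on single, viable CD8+ cells. Damaged cells admit antibody and also bind it nonspecifically.
4. Subtract each sample's fluorescence-minus-one median from its TIM-3 median to obtain the surface signal S.
5. Calculate S(day 14)/S(day 4) for each donor. A value below one means that the older cells present fewer sites. Inspect the histograms too, since a median can conceal a mixed population.
6. Select the brighter harvest and label the figure "surface TIM-3". Repeat the stain on a small aliquot on the day of the device test to document the input.

She can go ahead with day 4 cells. Permeabilized staining or an immunoblot would count protein that the coating cannot reach and would not alter this choice. Actual capture will also depend on flow rate and coating density, which her device tests will address.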